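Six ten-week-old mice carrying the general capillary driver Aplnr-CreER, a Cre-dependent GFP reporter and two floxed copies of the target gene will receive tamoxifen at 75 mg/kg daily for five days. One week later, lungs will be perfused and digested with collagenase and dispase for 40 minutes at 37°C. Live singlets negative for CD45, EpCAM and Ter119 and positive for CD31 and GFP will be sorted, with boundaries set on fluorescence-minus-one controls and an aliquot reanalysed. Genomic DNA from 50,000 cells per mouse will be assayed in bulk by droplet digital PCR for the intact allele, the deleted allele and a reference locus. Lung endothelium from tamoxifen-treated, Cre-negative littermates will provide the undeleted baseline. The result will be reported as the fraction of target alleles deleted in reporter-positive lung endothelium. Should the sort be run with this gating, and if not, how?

A reporter and a target locus can recombine at different efficiencies, so GFP does not guarantee deletion, and GFP-positive cells may be more thoroughly deleted than capillary cells overall. That would undermine a claim about the whole capillary bed. Here, however, the target alleles are measured directly and the claim is confined to reporter-positive endothelium, which is exactly what the gates select. Any labelled cells that have since become aerocytes still belong to that population, so subtype markers would add nothing necessary.

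Contaminating cells would bring intact alleles and lower the estimate. Pericytes adhere closely to capillaries and are not removed by the three exclusion markers, so a few may pass as singlets attached to endothelial cells. Yet each diploid contaminant supplies only two copies, the same as a wanted cell. With true deletion of 90%, contamination of 3% would give about 87%. An error of that size would hardly alter the interpretation, and the planned reanalysis should reveal any gross impurity.

Digestion can trim surface antigens, but CD31 is abundant on lung endothelium and ordinarily remains easy to resolve after collagenase and dispase. Modest losses would reduce yield, and would bias the fraction only if deleted and undeleted cells were lost unequally, which nothing given suggests. Lung autofluorescence could mimic GFP, but its main cellular sources, macrophages and type II epithelial cells, are excluded by CD45 and EpCAM, and the controls locate the remaining background.

The assay also has ample material. Fifty thousand cells contain about 100,000 target alleles, and even if only a tenth were counted, sampling error would be around one percentage point or less, probably below the variation among six mice. Droplet counting is fairly insensitive to differences in amplification efficiency. The reference locus shows whether intact and deleted copies add up, while the Cre-negative littermates reveal false deletion signal.

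The remaining errors are very likely to amount to a few percentage points at most. The sort should be run with the gating as proposed.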